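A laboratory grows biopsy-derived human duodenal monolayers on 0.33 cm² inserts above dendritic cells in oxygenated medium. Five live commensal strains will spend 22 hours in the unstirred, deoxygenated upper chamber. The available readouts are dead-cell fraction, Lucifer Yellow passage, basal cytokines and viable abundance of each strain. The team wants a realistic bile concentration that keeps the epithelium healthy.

Let D(c, b) be damage in excess of untreated hypoxic wells, where c is bile concentration and b is 1 with bacteria or 0 without. Measure it as dead fraction and as permeability, P = basal volume × basal concentration / (area × time × apical concentration).

By definition, D(c, 1) = D(c, 0) + D(0, 1) + I(c), where I is the interaction.

Separate tolerance tests assume that I is zero. Here, bile injury under hypoxia can make the first term large, and bacterial overgrowth can make the second large. But bile and bacteria can offset each other, making I negative enough to cancel both. The single-component terms therefore cannot disqualify a dose, and D(c, 1) must be measured directly.

Run 0, 2, 4 and 8 mM bile salts, at 4:1 with phosphatidylcholine, at both values of b. Among doses where D(c, 1) stays within replicate variation of zero, choose the one nearest the fasted 4 mM.

The cancellation is thinly documented, unexplained and fails at high doses, so remeasure it for each donor and consortium.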